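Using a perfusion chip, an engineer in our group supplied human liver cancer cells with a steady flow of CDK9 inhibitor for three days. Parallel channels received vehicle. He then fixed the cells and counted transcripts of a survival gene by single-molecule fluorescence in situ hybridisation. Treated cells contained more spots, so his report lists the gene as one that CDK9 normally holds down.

Fix additional treated and vehicle channels about two hours into dosing and on day three, and pair the spot counts with staining for phospho-Ser2 and total polymerase II. Assign the direction from the earliest time at which normalised phospho-Ser2 is clearly below vehicle.

Steady delivery does not ensure steady inhibition. Phosphorylation can return despite replenished drug, as in flavopiridol-treated zebrafish, and transcripts can rebound even where it stays suppressed. Whether either happens on this chip is unknown. If the counts fall first and rise later, the endpoint may reflect compensation, and the claim of repression should go.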